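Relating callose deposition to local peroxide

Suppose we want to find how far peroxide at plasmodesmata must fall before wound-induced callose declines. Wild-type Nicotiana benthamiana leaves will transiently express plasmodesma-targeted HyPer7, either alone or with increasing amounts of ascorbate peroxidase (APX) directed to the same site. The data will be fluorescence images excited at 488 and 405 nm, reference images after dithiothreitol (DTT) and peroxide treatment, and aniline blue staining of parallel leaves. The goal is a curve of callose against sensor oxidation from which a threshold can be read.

The peroxidase sits at the very site where the sensor is to be calibrated. At plasmodesmata carrying targeted APX, DTT raises the HyPer7 ratio, although it lowers the ratio in leaves without the enzyme. Scaling each group to its own DTT reading therefore gives the APX leaves a falsely high minimum. Their oxidation is understated, the enzyme appears to do more than it does, and the callose threshold is misplaced. The upper reference also suffers, because APX suppresses the plasmodesmal response to added peroxide.

Build the curve on a scale that needs neither reference.

1. Include sensor-only leaves infiltrated with water in every session. These are the wild-type mock.
2. Hold laser powers and detector settings constant, and image all wounded leaves at the same interval after wounding.
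3. Subtract background from both channels and calculate R = F488/F405 at the plasmodesmata. Average within each plant.
4. Divide every value by the mean wild-type mock ratio. Use this scale for all groups, including those in which DTT behaves normally.
5. Decide whether a 0 to 100 scale is really needed. A threshold can be stated perfectly well as a multiple of mock. If a minimum is required, first try unwounded leaves with targeted APX and no DTT. This lowers the wild-type plasmodesmal ratio about as far as DTT does, but it is not an established standard, so confirm a drop against leaves lacking the enzyme. Take Rmax from leaves without added APX, three minutes after 10 mM peroxide, and calculate the operational index 100 × (R − Rmin)/(Rmax − Rmin).
6. Before using DTT for any further genotype, compartment or condition, compare 10 mM DTT with water in matched leaves of several plants at three minutes. Accept it only where the ratio clearly falls.
7. Plot callose against the values from step 4, and report the threshold as the mock-normalised ratio below which deposition declines.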